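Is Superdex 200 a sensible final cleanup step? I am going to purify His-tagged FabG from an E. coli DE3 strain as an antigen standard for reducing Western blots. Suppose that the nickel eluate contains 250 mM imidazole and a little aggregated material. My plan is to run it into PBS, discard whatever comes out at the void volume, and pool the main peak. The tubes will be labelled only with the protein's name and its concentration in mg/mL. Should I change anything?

Your plan is fine as it stands.

The trouble with this protein on this column begins when someone turns elution volume into a subunit count. Unreduced DE3 FabG comes off mainly like the tetramer seen in crystals, although it is mostly a hexamer that depends on a disulfide requiring Cys167. Someone assigning its stoichiometry needs to check the sequence, run gels with and without reductant, and use mass photometry along with native mass spectrometry at several concentrations.

You are inferring no subunit count. Your label gives mass per volume, and the protein will be reduced and denatured for the blot. A microgram contains the same number of chains however they were assembled, and the column removes large aggregates and imidazole either way.

1. Equilibrate the column with about two column volumes of filtered, degassed PBS, until the absorbance and conductivity are steady.
2. Concentrate the nickel eluate if necessary, stopping if it turns cloudy. Spin it for ten minutes at top speed in a chilled microcentrifuge to remove particles.
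3. Inject no more than about 2% of the bed volume, which is roughly 0.5 mL for a 24 mL column. Stay within the manufacturer's flow and pressure limits.
4. Follow the absorbance at 280 nm and collect small fractions. Void material appears at roughly a third of the bed volume, while imidazole emerges near the end.
5. Check fractions across the main peak by ordinary reducing SDS-PAGE. Pool the clean ones, leaving out any that overlap the void peak.
6. Measure the pool's absorbance against PBS, and calculate mg/mL using the extinction coefficient and molecular mass of your tagged chain.
7. Divide it into single-use aliquots and freeze them.

Run the cleanup as planned, and use the pool as your blot standard.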